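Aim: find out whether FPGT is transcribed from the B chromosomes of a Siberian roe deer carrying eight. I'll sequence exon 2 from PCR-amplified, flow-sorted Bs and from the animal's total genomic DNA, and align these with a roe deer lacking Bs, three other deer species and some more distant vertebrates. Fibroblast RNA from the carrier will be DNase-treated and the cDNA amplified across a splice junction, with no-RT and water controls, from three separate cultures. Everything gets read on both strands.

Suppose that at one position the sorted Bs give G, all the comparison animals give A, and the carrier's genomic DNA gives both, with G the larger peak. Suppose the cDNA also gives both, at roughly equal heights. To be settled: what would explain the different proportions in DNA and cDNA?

I'll start by counting templates. If each of eight Bs carries one G copy and the two ordinary chromosomes carry A, the DNA should be about 80% G, which fits the larger peak. Equal expression per copy would give the same proportion in cDNA. Equal peaks instead suggest that the average B copy yields roughly a quarter as much mature RNA as an ordinary copy.

Could G also lie on the carrier's own chromosome 1? A heterozygote with silent Bs would give equal cDNA peaks, so I take that seriously, and other animals cannot strictly exclude it. However, it requires this deer to carry a variant at a position that is unchanged in the other roe deer, three other deer species and distant vertebrates. A substitution in a redundant B copy is considerably more likely than a polymorphism at such a conserved site. Sequencing sorted chromosome 1 from the carrier would close that gap.

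I also wonder whether the measurement could create the difference. Sanger peak heights are only semiquantitative, and the two templates use different primers. Still, turning four to one into one to one on both strands would take a large bias, while the splice junction and no-RT controls make genomic contamination unlikely. I would distrust the exact ratio but accept its direction, provided the cultures retain the B count of the cells that supplied the DNA.

My reading is that FPGT is transcribed from the Bs, which are overrepresented in DNA because of their number but contribute less spliced RNA per copy. Partial repression in B chromatin is the likeliest reason, with incomplete copies or less stable transcripts also possible. These data would not distinguish all eight Bs working weakly from about two working normally while the rest stay silent.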